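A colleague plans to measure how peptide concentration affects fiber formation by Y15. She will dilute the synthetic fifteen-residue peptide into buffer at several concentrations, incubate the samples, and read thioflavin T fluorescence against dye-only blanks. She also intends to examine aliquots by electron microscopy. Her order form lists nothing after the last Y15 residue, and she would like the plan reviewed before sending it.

Order the peptide exactly as listed. Free Y15 forms fibers in buffer with nothing attached, so it needs no extension.

What follows the last residue does matter when Y15 is fused to a fluorescent protein and expressed in mammalian cells. There, a fusion that ends on the tag clusters weakly, and the remedy is to move the tag to the N-terminus or add an HA epitope after it. Her samples contain synthetic peptide with no cargo and no cells, so that rule does not apply. Adding HA would only change the molecule she wants to characterize.

The measurements also suit the question. She should hold buffer, dye concentration, temperature and incubation time constant across the series, and match any solvent carried over from the stock. She can then subtract the blanks, plot fluorescence against peptide concentration, and use the micrographs to confirm that the material is fibrous. The plan should go ahead as written.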